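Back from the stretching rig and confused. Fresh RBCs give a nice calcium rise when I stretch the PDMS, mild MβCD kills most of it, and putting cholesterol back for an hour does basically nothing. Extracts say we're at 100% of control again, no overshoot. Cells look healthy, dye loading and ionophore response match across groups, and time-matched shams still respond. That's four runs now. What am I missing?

My best bet is that you've restored the amount of cholesterol without restoring its organisation. Red cells can regain full content while their cholesterol-rich rim domains stay missing and deformability stays poor. Extracts can't report distribution, and they also count cholesterol stuck to the surface. MβCD can remove some phospholipid too, which cholesterol won't replace.

Label live sham, depleted and reloaded cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, and count rim and central domains separately. Missing rim domains would mean the rescue is incomplete, though whether the channel, presumably Piezo1, needs them is unknown.

The other strong candidate is that treated cells grip the PDMS less well and so feel less strain. Check that now by measuring cell elongation during stretch, in your existing images if possible. If it's reduced, adjust the coating or compare responses at matched cell strain.

Next run, try a Yoda1 dose series, roughly 0.1 to 10 µM, on all groups, since ionophore bypasses the channel. A normal curve points towards force transmission, while a weakened one suggests the channel or its lipid surroundings remain altered.

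Also include MβCD preloaded with cholesterol, balanced to give no net change. If that kills the response, suspect another cyclodextrin effect and check phospholipid loss. If it doesn't, depletion is the likely trigger, so wash the reloaded cells and rest them for two to four hours at 37 °C with glucose, alongside shams.

Should that fail, reload from cholesterol-rich liposomes. Recheck the rim domains after each attempt. Until something rescues the response, describe it as MβCD-sensitive rather than cholesterol-dependent, without ruling cholesterol out.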